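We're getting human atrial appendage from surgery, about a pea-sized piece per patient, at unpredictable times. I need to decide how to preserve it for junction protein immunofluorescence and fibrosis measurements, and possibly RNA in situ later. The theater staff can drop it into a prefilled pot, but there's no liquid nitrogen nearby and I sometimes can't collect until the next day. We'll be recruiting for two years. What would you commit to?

I'd commit to prefilled pots of 10% neutral buffered formalin, followed by paraffin embedding. The pots keep at room temperature, next-day collection suits the fixation time, and the blocks support all three readouts.

- Use 20 mL pots. Ask staff to immerse the tissue immediately and record the time.
- Aim for 24 hours at room temperature, within the 16 to 32 hours recommended for RNAscope. Bisect thicker pieces on collection to give 3 to 4 mm slices.
- Transfer to 70% ethanol at 4°C and process within a week. Arrange cover for Friday cases, and log any overruns.
- Cut 5 µm sections for picrosirius red, excluding epicardium and endocardium from measurements.
- Use heat retrieval for connexin 43 and N-cadherin, comparing citrate pH 6 with Tris-EDTA pH 9. Put your weakest target in far red, and quench lipofuscin with TrueBlack.
- Store blocks cool and dry, cutting fresh sections for mixed staining batches with a shared control.

Pilot your antibodies and RNA control probes on the first few samples, including a piece fixed for 72 hours to mimic a weekend. If an essential antibody only works on frozen tissue, freeze half in OCT from cases you can attend, using isopentane on dry ice.

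Ask the surgeon for tissue away from the clamp and cautery, since damage there distorts junction staining.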